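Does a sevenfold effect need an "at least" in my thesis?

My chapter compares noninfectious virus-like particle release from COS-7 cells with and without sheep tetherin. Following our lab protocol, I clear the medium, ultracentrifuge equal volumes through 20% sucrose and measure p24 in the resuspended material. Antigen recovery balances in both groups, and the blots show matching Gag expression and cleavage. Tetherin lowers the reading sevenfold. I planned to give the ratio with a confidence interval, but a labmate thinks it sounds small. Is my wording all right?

Keep your wording, and specify that the quantity is particle-associated p24.

An "at least" would probably be warranted if you had put cleared medium straight into the ELISA. When few particles escape, capsid outside particles can supply most of the remaining signal, and a single-digit ratio can hide a particle effect several times greater. Published experience is inconsistent, so anyone working from whole medium should check how much of the antigen sediments in each condition.

You measured what came through a sucrose cushion, which leaves soluble capsid behind. Your sevenfold figure is therefore already the pellet ratio. Balanced recovery also argues against a lost pellet, and matching cleavage means the ELISA should read both groups comparably. The modest size of the effect gives you no reason to scale it up or call it a minimum.

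For each independent experiment, divide pellet p24 without tetherin by pellet p24 with tetherin, after normalizing to cellular Gag. Present the geometric mean and its interval. If you discuss particle numbers, state the usual assumption that Gag content per particle is similar.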